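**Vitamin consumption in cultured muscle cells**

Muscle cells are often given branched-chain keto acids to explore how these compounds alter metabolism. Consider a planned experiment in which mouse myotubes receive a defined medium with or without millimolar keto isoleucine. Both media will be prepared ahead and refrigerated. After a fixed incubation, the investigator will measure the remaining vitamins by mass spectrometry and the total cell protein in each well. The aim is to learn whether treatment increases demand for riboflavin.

Most investigators would begin by subtracting each spent-medium concentration from a single value for untreated medium. This assumes that all wells start with equal riboflavin. Yet in a defined CHO medium, 10 mM keto isoleucine reduces the vitamin's LC-MS signal by something like two-thirds without cells, despite refrigeration. Any similar deficit here would be mistaken for demand.

Would a muscle cell medium behave the same way? The best guess is that keto isoleucine makes riboflavin decompose faster, in which case some loss should be expected in other recipes too. To find out, assay both finished media by standard addition, after preparation and again when they go onto the cells. Incubate cell-free wells of each alongside the cultures.

For each condition, subtract the final concentration from its own starting concentration, then deduct the decline in its cell-free wells. Multiply by medium volume and divide by incubation time and cell protein.

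If the two media hold equal riboflavin throughout use, compare the rates as they stand. If they differ, try restoring the treated medium to the control level, confirm the match and repeat the experiment before concluding that demand has changed.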